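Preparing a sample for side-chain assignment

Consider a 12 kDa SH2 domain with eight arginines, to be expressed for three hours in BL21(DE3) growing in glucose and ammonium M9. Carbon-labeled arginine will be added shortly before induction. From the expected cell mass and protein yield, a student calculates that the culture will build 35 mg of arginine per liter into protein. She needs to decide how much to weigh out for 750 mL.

She should weigh out 60 mg of free arginine, or 72 mg of hydrochloride, to reach 80 mg/L. Although arginine inhibits its own synthesis, a consumption budget underestimates the requirement by roughly half, even with glucose and ammonium present. Incorporation follows an S-shaped curve, remaining low up to about 40 mg/L and passing 85% at 80–120 mg/L. When label is short, the culture should shrink while the concentration stays fixed. Because laboratories report mixed results, she should confirm incorporation by comparing arginine peak heights with an unlabeled reference, scaled by the methyl peaks.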